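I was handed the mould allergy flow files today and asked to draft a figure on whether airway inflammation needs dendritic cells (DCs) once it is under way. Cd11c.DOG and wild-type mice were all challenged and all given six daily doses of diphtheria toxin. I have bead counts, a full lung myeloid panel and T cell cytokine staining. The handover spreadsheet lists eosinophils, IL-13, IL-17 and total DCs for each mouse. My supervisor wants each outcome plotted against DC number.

Everything here depends on what I use as DC number. After days of toxin in an inflamed lung, CD64+ inflammatory DCs can overshoot controls and completely hide the missing conventional DCs. If eosinophils fell while the total held steady, I might wrongly conclude that DCs were uninvolved. Switching to CD11b+ DCs would leave the same problem.

So I will regate first. I'll exclude macrophages on combined markers, keeping CD64+ DCs, and use the inflamed controls to define XCR1+ cDC1s, CD26-high Mgl2+ cDC2s and CD26-low CD64+ inflammatory DCs. Each gets its own depletion value, 1 − (mean transgenic count / mean wild-type count). The offset is known from only one strain and model, so I'll check whether gains actually balance losses here. Plasmacytoid DCs and alveolar macrophages should also be down.

Then I can plot outcomes against the resolved subsets. T cell IL-17 will be my type 17 readout, since toxin itself raises neutrophils in this strain. At most, I can link the response to altered DC composition with fewer alveolar macrophages. Naming the responsible subset would take Mgl2-DTR or Batf3-deficient mice.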